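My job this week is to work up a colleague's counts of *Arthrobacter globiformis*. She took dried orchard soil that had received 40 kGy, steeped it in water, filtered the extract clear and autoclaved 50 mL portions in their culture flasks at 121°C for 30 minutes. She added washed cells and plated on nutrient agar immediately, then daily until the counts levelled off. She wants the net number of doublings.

Irradiated soil and nonselective plates make me ask whether anything else was alive at the start. That matters when irradiation is the last treatment that dried soil receives. Tolerant organisms such as *Deinococcus* can persist, multiply after wetting and be counted as the added strain.

Here, though, the cells grew in a clear liquid that was autoclaved in its final flasks. Radiation tolerance does not protect against steam, and that cycle is ample for 50 mL of filtered extract. No soil went in afterwards. These are ordinary pure cultures in sterile medium, so I can read the colonies as *Arthrobacter* and do the usual calculation.

I will choose plates with about 30 to 300 colonies and divide each count by the volume plated and the dilution to get colony-forming units per millilitre. For each flask, net doublings are log2(N/N0), where N is the plateau count and N0 is the count just after inoculation. I will send her the growth curves, the mean doublings and the spread among flasks.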